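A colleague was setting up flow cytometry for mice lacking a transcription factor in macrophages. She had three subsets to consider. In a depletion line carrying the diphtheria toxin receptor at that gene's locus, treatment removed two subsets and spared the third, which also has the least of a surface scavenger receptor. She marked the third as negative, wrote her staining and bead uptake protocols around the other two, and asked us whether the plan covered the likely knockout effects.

Most people would begin as she did, with the subsets that disappeared. Yet depletion reports only whether a cell crossed a lethal threshold. The spared macrophages could express the factor weakly and still rely on it.

Her priority should be to sort all three subsets from untreated controls and measure the transcript in individual cells by fluorescent hybridization, subtracting background and using knockout cells to check specificity. She should then see whether scavenger receptor staining follows the expression ranking. If it does, and the third subset has real signal, she should expect deletion to lower its already dim staining further. If sensitive testing finds nothing, that expectation lapses.

She should match tissue sites, gate on markers independent of the factor, and obtain absolute counts to separate change from loss. She should also quantify beads per cell, because weakened macrophages may still score as uptake-positive.

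This argument is borrowed from a single neuronal factor and needs a pilot in macrophages. Showing that any defect arises within the third subset would require deletion confined to it.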